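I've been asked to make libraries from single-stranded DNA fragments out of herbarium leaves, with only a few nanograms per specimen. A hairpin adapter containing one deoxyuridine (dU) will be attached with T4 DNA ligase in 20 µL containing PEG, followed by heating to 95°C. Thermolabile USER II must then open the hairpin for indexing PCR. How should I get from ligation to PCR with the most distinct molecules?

Staying in one tube is tempting, but then an enzyme inherits everything from the previous step. Such company can suppress a reaction that runs well on clean material. Seawater analysts meet this when they pool surfactant extracts: negatively charged surfactants hide positively charged ones from the detecting dye, probably by pairing with them.

My vulnerable step is hairpin opening. Closed hairpins amplify poorly, so I could lose most of the library and blame the specimens' age.

With cDNA, USER II opens only about a tenth of ligated product in a heated ligase/PEG mixture, although it cuts nearly all free adapter in ligation buffer. Nobody knows why. Purifying first gives about 86% cleavage for about 9% loss. For leaf DNA this is a suspicion, and trace amounts may recover less well, so I'll ligate a fragment-sized mimic, compare cleavage with and without cleanup on a denaturing gel, and measure column recovery.

Meanwhile, I'll order the dU in the stem, where it cuts better than in the loop. I'll plan to bring each ligation to 50 µL, purify on a silica column that retains short single strands, and digest in fresh CutSmart with 2 U USER II for 15 minutes at 37°C.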